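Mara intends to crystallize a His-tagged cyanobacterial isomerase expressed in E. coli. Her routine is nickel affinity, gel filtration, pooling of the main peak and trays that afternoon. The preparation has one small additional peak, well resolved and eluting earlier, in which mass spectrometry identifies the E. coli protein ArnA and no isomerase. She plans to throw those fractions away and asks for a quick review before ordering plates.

Mara's plan is sound. An early minor peak deserves attention because it can be a larger assembly of the protein being studied. When it is, discarding it may discard the only form that crystallizes, as has been reported for the dimer of a His-tagged bacterial protein. In those circumstances I would ask her to keep both pools and put each into its own screen without delay.

The identity of her extra peak settles the matter. It is ArnA, a host protein that commonly comes through nickel purification, and it contains none of her isomerase. Its early position reflects the size of that contaminant. She loses no form of her target by leaving it out, and screening it would spend plates on the wrong protein. There is also no second isomerase pool to enrich or compare.

Her afternoon schedule already puts fresh material into the drops, so it needs no change. She should discard the ArnA fractions, concentrate the main peak and order plates for that single pool.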